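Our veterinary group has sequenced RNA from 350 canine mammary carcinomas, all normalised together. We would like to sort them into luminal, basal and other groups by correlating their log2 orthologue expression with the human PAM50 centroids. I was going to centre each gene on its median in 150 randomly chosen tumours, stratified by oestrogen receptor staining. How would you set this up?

Use that classification only to form initial groups, because any tumour poised between two centroids can change label with the dogs you happen to sample.

Provided all major groups appear, calculate their separate gene means using all 350 tumours. Average the means, counting each group once and omitting a tiny Normal-like group. Subtract that average from the uncentred log2 data and reclassify.

In human RNA-seq, expect this to reduce run-to-run changes from roughly 5% to 1%. The benefit in dogs is uncertain, so compare agreement across ten random starts, before and after recentring.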